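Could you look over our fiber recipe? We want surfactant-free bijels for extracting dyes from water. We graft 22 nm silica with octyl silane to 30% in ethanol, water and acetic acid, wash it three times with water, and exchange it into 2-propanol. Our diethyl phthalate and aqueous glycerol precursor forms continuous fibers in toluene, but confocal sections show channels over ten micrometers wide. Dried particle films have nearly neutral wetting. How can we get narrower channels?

I would keep your grafting for now and neutralize the particles before they leave water. Your washes probably end near pH 3, and the resulting low charge persists in 2-propanol. More ionized particles can give domains around tenfold finer, even though adsorption barriers would suggest otherwise. Film wetting hardly registers the difference.

1. Measure the pH after the third wash and set aside an untreated portion.
2. Bring two other portions to pH 7 and pH 8 with 0.1 M NaOH. Add it slowly, because silica dissolves beyond pH 10.
3. Spin down and resuspend each in 2-propanol twice, finishing at 30–40 wt%. Check that the treated particles remain dispersed and have more negative electrophoretic mobility.
4. Cast each at 16 wt% particles in a near-critical mixture, and compare pores across the whole fiber diameter.

Then cross those pH values with 25%, 30% and 35% grafting, since the two settings interact. With octyl chains, plan on micrometer-scale channels. If you need smaller ones, try 13% dodecyl at pH 8. These settings come from one silica type, so let your own images decide.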